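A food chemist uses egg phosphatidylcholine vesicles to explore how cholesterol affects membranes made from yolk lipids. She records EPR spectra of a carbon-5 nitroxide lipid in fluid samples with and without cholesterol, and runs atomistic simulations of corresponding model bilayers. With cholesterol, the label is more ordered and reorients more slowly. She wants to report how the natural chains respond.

**Must the natural chains slow too?**
No. In simulated fluid DPPC, upper-chain order rises at almost constant correlation time, while the label slows about twofold.

**Does tighter confinement imply faster relaxation?**
A cone model says so at fixed diffusion, but slower diffusion can compensate.

**What should she calculate?**
She should fit order and time separately. For u, the normalised cross product of sn-2 carbon 5's C–H bonds, ⟨P2(u(0)·u(t))⟩ plateaus at the squared order parameter. A two-exponential decay to that plateau gives the amplitude-weighted mean time. Laboratories disagree, so check each system against NMR relaxation.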